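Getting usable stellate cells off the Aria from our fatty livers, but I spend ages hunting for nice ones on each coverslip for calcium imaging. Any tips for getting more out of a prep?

The easiest gain is usually to plate the same cells in a much smaller area, so that each field offers several candidates. I'd try these in order.

1. Seed 5,000 to 10,000 cells in a 20 to 30 microlitre drop or cloning ring on collagen-coated glass. Allow about two hours in a humidified incubator before gently topping up, then rinse off debris before dye loading.
2. Gate on violet-excited retinoid fluorescence, adding 488-excited green if you want the enlarged cells, and exclude dead cells and CD45-positive macrophages. Cap side scatter on a linear axis, since the most granular green cells tend to emerge opaque and without distinct droplets. Plating the middle and top of the cloud separately once will show where to cut. Even the middle may be only half intact, and more turn opaque in culture, so image the same day.
3. Sort more gently, using the 130 micron nozzle at about 10 psi if available, a low flow rate and collection medium with 20% serum. Large, droplet-laden cells are easily damaged.
4. Use gridded coverslips or save stage positions before dye loading, and hunt in transmitted light. Fluo-4 or Cal-520 avoids the UV exposure that comes with Fura-2, but place your regions away from droplets, which can also glow green.

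Plate an unsorted coverslip alongside. If it has many more nice cells, concentrate on the sort, or simply image gradient-purified cells and identify them afterwards by retinoid fluorescence. If both are poor, shorten the digestion and time to plating. A closing ATP pulse helps confirm which cells were able to respond.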